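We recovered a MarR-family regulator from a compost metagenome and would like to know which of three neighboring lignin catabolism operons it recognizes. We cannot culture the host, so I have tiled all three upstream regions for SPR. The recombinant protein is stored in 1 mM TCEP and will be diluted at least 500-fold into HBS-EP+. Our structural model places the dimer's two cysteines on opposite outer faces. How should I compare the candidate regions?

Compare them with the protein kept reduced throughout. Your dilution leaves at most 2 µM TCEP, which is too little to rely on. Cysteines that cannot reach each other within a dimer can still bond to other dimers, and the resulting multimers could make all three regions look like strong targets.

From the first injection, run and dilute in 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT. Test every tile, plus unrelated DNA, against 10, 100 and 1,000 nM regulator.

For each tile, multiply the captured DNA response by the dimer-to-probe mass ratio and by 0.78. This predicts the signal for one bound dimer. A reference-subtracted signal late in the injection that greatly exceeds it points to multimers or several sites. Favor regions whose tiles clearly outperform the unrelated DNA after this normalization.

Should binding look uniform, pre-reduce the stock and repeat before making conditions more stringent. This precaution rests on limited evidence, so run a separate series without DTT to learn how your regulator behaves.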